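Normal leg muscles might persuade a hurried reader that destroying neurons marked by Trpv1-Cre has spared a mouse's sense of position. This genetic tool is meant for pain and temperature neurons. In the embryo, however, it also marks some position sensors serving the back, so a change in posture could be blamed on the wrong cells.

A label can seem exclusive simply because its other bearers were never inspected.

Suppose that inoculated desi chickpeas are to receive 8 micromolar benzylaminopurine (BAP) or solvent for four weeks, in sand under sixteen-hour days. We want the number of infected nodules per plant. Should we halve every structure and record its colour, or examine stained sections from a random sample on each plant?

The first option lets one trait define a category under new conditions, where anything else bearing the trait will be swept in. Pinkness corresponds to the genetic label, infected nodules to the pain neurons, and pseudonodules, which this cytokinin induces without bacteria, to the overlooked position sensors. Including them raises the BAP count and could conceal an inhibition. Unlike the mouse's neurons, they cannot be found by looking in another place, since both structures may share a root.

Take the sections. Mature chickpea pseudonodules can have pink centres and peripheral vascular bundles while containing no rhizobia. Count all structures, sample regardless of colour, and stain central sections with 0.05% toluidine blue at pH 4.4. Accept as infected those with large central cells whose contents stain dark purple, then multiply each plant's total by its own infected fraction.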